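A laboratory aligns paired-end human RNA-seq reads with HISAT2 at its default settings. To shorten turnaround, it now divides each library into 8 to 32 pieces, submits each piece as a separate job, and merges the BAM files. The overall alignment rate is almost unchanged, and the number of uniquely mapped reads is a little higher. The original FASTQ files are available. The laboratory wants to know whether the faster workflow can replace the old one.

The detail that matters is that every piece gets its own HISAT2 process, which learns splice sites only from the reads it sees.

**1. Does the higher unique count mean better alignment?**

No. Learned junctions appear mainly to reveal additional placements for a read, rather than break ties. A process that knows fewer junctions misses some alternatives, so it calls an otherwise multimapped read unique. At this degree of splitting, expect roughly a tenth fewer secondary alignments and 1–2% more unique reads. The alignment rate typically rises by less than 0.1 percentage point, because those reads count as aligned either way.

**2. How should the laboratory measure the change?**

It should first count independent aligner processes per library, since one node may run several. It should then align one representative library unsplit, in 8 pieces and in 32 pieces. For unique reads and secondary alignments, it should calculate 100 × (merged − unsplit) / unsplit, and check whether the gain in unique reads matches a loss of multimapped reads.

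Next, it should match unique reads between runs by name and mate, count those whose chromosome or position differs, and compare mismatch rates. A slight rise in mismatches and relocation of under 1% of unique reads would be unsurprising. Reversed or much larger shifts need investigation.

**3. Which workflow should it adopt?**

It should use a few multithreaded processes, such as one per processor socket, and split all libraries consistently. It should not extrapolate linearly, because quadrupling the processes tends to less than double the shifts.

The evidence is narrow and the mechanism is inferred, so the laboratory's own comparison should decide. Depth, read length and annotation may change the sizes, and other aligners may behave differently. Using `--no-temp-splicesite` with a shared junction list in both split and unsplit runs should remove the cause, but this remedy is untested.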